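At a glance, I would have called every cell that stains for the chemokine CXCL12 a producer. Today's reading corrects me. Staining permeabilized cells reveals protein caught on the surface along with protein made within, so collectors resemble manufacturers. More generally, a perfectly specific signal can still be assigned to the wrong side of a membrane.

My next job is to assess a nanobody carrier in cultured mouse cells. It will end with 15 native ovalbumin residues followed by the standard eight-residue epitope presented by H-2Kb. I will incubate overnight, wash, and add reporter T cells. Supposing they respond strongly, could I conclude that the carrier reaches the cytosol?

I too would be reading an interior history from a signal that capture might supply. My T cells correspond to the stain, and surface MHC-I to the sites that catch chemokine. Any direct loading would exaggerate delivery.

Antibody fusions ending at the pp65 epitope's last anchor do load from outside. Mine also has a finished C-terminus, but with a different carrier and allele this is only a suspicion. A strong response would leave the route open.

I'll test for loading after three hours at 4 °C, using peptide–MHC staining so that the cells stay cold. I'll also build versions with 7, 13 and 16 native downstream residues. For pp65, a tail blocks surface loading but needs at least seven residues for processing, making 480–516 a good design. I'll keep my strongest version that is negative in the cold and positive after 18 hours at 37 °C.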